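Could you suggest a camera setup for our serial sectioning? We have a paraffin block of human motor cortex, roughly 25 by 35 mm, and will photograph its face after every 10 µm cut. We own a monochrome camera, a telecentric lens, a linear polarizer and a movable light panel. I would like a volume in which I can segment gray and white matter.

Light the block a few degrees off Brewster's angle. First set panel and camera on opposite sides, about 57° from normal, with the polarizer transmitting the s-polarized reflection. This rejects the buried tissue you would see face-on, but leaves weak contrast under heavy knife marks.

Now lift just the panel, pointing it down at the block. No standard offset exists, so test several on one face, backing off when deeper tissue emerges. Accept leftover stripes. Set segmentation thresholds only after securing the panel, because the move can swap which tissue looks brighter.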